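Dear student,

People who test dried blood for malaria naturally trust an extraction when the human control amplifies well. But overnight lysis in hot guanidine thiocyanate can erase the signal from scarce parasite DNA while improving the human one. Nobody knows why. A prolonged step can overshoot for the target while its control looks splendid.

That brings me to your plan.

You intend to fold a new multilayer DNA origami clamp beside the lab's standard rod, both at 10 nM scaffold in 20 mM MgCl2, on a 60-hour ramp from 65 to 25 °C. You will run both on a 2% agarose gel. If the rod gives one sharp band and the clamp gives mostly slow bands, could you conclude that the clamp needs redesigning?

Not yet, because you too would be judging a lengthy treatment by a control that may respond differently. Your ramp stands where the overnight lysis stood, and the rod is your human DNA, although the chemistry is different. The clamp might fold well early on and then, probably by sticking to its neighbours, accumulate as multimers. You could discard a sound design.

Long anneals aren't automatically safe. Complex objects can fold in 1–4 hours over a few degrees, and staying warm afterwards seems mainly to aggregate them. Measure light scattering from the clamp mixture itself, denaturing and then descending one degree every 30 minutes. Refold with 15 minutes at 67 °C, dwell to plateau only where the signal rose steeply, and cool at once to 4 °C. Run that gel and image the leading band before you order any new staples.

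With best wishes,
Your mentor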